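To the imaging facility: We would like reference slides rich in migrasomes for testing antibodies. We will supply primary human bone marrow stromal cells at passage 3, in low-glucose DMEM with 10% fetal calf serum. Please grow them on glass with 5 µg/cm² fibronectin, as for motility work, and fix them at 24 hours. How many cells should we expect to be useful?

Thank you for the request. It specifies conditions suited to the best-known way of making a structure, although any example of that structure would serve you. When there is more than one way, conditions tailored to the famous one need not give the largest total. Your antibodies need migrasomes whether or not the parent cell has travelled, so a motility surface may cost you material for no benefit.

On fibronectin, expect roughly half the cells to have fibres and only about 25–40% to carry migrasomes. Please don't read that as the limit of your culture.

These cells also form migrasomes where an edge withdraws while the cell stays put. Poly-L-lysine gives more per cell at 24 hours than fibronectin, collagen IV or laminins, probably because attachment and retention are stronger. We cannot promise the size of the gain, so we would include fibronectin slides to measure it.

We propose poly-L-lysine at 5 µg/cm², using 0.5 mL of 40 µg/mL on each 4 cm² well. We would keep the cells well separated, fix with paraformaldehyde at 24 hours, and image every side of each cell.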